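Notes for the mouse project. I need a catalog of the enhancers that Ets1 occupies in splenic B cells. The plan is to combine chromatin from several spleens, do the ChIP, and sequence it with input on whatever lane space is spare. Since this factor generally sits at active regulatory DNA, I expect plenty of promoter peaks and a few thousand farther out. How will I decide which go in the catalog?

A quick list of everything below 1% FDR could include enhancers that won't validate. In shallow Jurkat data, about a quarter of ETS1 peaks lie outside T cell DNase sites and largely fail qPCR. For mouse B cells, that's a risk I must check. I'll find a matching DNase map and test about ten distal peaks inside it and ten outside in two fresh ChIPs, matching scores because a stricter cutoff might serve equally well. If passing follows score in both sets, I'll tighten the cutoff. If only inside peaks pass, I'll keep just the overlapping ones.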